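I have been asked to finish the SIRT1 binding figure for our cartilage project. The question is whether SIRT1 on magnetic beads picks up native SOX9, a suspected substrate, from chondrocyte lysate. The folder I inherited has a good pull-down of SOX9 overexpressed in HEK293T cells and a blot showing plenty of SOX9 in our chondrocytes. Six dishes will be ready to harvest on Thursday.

My work really starts on Wednesday. The chondrocytes' own sirtuins may keep SOX9 deacylated, leaving a protein that blots nicely but barely holds on to SIRT1. Overexpression could have swamped that activity, so the inherited result is no reassurance. Adding inhibitor at lysis would not put lost groups back.

I'll give three dishes 10 mM nicotinamide for 24 hours and three vehicle, then compare capture against each lysate's own input. I can't assume this exposure suits chondrocytes, so I'll also check their survival and whether SOX9 acylation rises.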